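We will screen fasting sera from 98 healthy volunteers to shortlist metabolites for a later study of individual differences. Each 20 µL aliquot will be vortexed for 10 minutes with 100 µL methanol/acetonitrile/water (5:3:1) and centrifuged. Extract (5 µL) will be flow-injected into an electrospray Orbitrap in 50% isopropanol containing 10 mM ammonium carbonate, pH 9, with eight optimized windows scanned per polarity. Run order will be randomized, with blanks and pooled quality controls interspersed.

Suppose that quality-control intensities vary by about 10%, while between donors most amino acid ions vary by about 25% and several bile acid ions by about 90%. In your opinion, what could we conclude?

Your pooled controls give a useful yardstick. Treating these figures as coefficients of variation and subtracting the technical variance leaves roughly 23% between donors for amino acids and 89% for bile acids. Both clearly exceed the noise, and the contrast makes physiological sense: fasting amino acids are tightly regulated, whereas bile acids depend on gut microbes, enterohepatic cycling and liver uptake.

One risk is donor-specific ion suppression, since everything enters the source together and a pooled control cannot reveal differences between matrices. It could contribute to the amino acid spread, but creating the bile acid result would require selective, severalfold changes in response. That is unlikely in identically extracted healthy fasting sera with similar salt content.

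Flow injection also cannot separate isomers, so leucine and isoleucine share a signal, as do deoxycholate, chenodeoxycholate and ursodeoxycholate. This limits how you name the hits, but their summed signal still varies, which is enough for a shortlist. Finally, one sample per donor mixes lasting differences with day-to-day fluctuation. That can be substantial for bile acids, but it is a question your later study can resolve.

I would conclude that the screen detects real variation among these sera, with those bile acid ions varying nearly four times as much, in relative terms, as most amino acid ions. Put them high on the shortlist as putatively assigned isomer groups, keeping amino acids as more modestly variable candidates. In the follow-up, use chromatography with standards to identify the species, and repeat draws to see how stable each person's levels are.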